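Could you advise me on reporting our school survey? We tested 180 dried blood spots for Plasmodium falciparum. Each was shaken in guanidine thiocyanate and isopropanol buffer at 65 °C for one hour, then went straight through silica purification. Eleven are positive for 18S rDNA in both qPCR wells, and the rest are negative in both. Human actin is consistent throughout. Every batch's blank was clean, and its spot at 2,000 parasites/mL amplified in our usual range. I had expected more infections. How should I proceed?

Go ahead and report what you found. Negatives with healthy actin deserve suspicion when spots have spent the night in guanidine thiocyanate at 65 °C, because that treatment can lose sparse parasite DNA while releasing more human DNA. Your spots had one hour and were purified at once, so that cause is absent. Your weak positive controls also show that each batch recovered the target you care about.

1. Make the normal final check of amplification curves, thresholds and sample labels.
2. Record the eleven samples as positive and the remainder as having no P. falciparum DNA detected.
3. Calculate prevalence as positives divided by valid samples, which is 11/180, or about 6%. Give a binomial confidence interval, or one that allows for clustering if you sampled by school or class.
4. State the blood volume, extraction conditions and your validated detection limit, since infections below that limit can be missed.

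Finding fewer infections than you expected is not in itself evidence of a technical failure. You do not need to use up the remaining spots on another extraction.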